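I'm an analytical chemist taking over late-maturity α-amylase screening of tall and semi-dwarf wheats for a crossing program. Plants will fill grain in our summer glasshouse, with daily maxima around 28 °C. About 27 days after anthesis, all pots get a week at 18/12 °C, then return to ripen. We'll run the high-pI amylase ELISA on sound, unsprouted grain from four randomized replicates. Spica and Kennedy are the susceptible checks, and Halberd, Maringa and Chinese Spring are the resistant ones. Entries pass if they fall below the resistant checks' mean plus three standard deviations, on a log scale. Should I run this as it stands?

Will the assay measure the right thing? Sound, unsprouted grain largely removes germination as a source of high-pI amylase. Randomized replicates handle bench position. Is the timing sensible? A cool week starting near day 27 is conventional, provided it follows each pot's own anthesis. Summer warmth could move the sensitive window earlier, but a weak Kennedy response should expose that.

What actually decides who passes? The three resistant checks do. Are they comparable with the entries? As I know them, Halberd, Maringa and Chinese Spring are tall wheats in their standard forms. The entries include semi-dwarfs. That matters because the common dwarfing alleles blunt gibberellin response and tend to suppress this amylase. The tall checks lack that brake.

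Can I assume they stay low after chilling? I don't think so. Expression during ordinary ripening and expression after a cool shock need not share the same genetic control. A tall line can earn a resistant reputation under one regime and still respond under the other, although results on this vary between laboratories. Here every pot is chilled, so nothing shows whether the baseline itself has moved.

What would that do to the cutoff? Even one responding check would raise both the mean and the standard deviation. Three standard deviations on a log scale then multiply the limit considerably. Susceptible semi-dwarfs could pass and enter your crosses. Spica and Kennedy might still read high, so the run could look valid.

I would not run it with this pass rule. I am unsure whether any particular check will respond, but I judge the risk substantial. Keep the cool treatment and ELISA, and add matched unchilled pots of the five checks. Then set the cutoff only from resistant checks that stay low in both conditions. If none does, withhold pass decisions until you have a reference that stays low after your cool shock.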